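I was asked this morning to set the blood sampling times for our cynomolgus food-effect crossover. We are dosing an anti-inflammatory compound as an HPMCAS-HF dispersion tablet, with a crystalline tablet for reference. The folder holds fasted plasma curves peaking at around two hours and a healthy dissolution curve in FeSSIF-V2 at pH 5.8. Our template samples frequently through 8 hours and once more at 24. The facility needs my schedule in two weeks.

A curve like this arises when the enteric polymer ionizes enough to let the drug out. Slightly more acid can shut that down, leaving drug to crystallize inside the damp tablet. Fed monkeys reportedly run at about pH 5–6, so my one curve covers only their favorable end. The true peak could fall in the template's overnight gap.

I first need both tablets in FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0, for five hours at 75 rpm. I'll measure crystalline solubility in each, load at least twice that, and plot concentration divided by solubility. I'll also try a gastric presoak and look for crystals in the leftovers.

If the dispersion stalls around one at 5.0–5.5 while the reference is unchanged across pH, I should prepare for a lower peak that comes many hours late, especially if I see crystals. I can't calculate its timing, since this explanation has only slender support. I'll pencil in extra draws at 12, 16, 20, 36 and 48 hours and compare the two tablets' delays.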